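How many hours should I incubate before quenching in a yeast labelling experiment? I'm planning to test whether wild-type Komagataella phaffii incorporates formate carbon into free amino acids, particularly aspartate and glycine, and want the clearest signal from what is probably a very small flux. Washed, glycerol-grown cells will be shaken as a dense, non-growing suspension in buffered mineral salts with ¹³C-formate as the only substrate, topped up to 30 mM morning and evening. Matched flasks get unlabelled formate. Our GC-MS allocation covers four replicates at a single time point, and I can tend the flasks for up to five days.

A very small flux suggests labelling for as long as possible, but that logic applies to a product that accumulates. Free amino acids are small pools that turn over. Their enrichment approaches the labelled share of their inflow, and once it gets there, extra time helps only if that share holds steady or rises.

Formate should label the folate one carbon pool quickly, and formate dehydrogenase will also generate labelled carbon dioxide. Aspartate can acquire label through pyruvate carboxylation, probably within hours. Glycine labelling through reversal of the cleavage system is likely to be slower, so a pulse of an hour or two risks missing it.

The issue is then whether several days would improve on one. Topping up limits substrate exhaustion, and formate oxidation supplies some energy, but these cells are not growing and remain essentially starved of usable carbon. Over days, reserves that provide acceptor skeletons should run down and biosynthesis should slow, while autophagy and protein breakdown release unlabelled amino acids into the measured pools. Enrichment could therefore level off or fall despite continued feeding. Repeated consumption of a formate salt also pushes the pH upward, and declining viability would add variation. These risks should be much smaller on the first day than on the fifth.

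The best single choice is about 24 hours, with all four replicates and their unlabelled partners quenched together, roughly two hours after a final formate addition. The exact optimum is uncertain, but there is moderate reason to expect a day to give a signal at least as clear as five. Label in aspartate would show that formate carbon was incorporated, although it may have arrived as carbon dioxide.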